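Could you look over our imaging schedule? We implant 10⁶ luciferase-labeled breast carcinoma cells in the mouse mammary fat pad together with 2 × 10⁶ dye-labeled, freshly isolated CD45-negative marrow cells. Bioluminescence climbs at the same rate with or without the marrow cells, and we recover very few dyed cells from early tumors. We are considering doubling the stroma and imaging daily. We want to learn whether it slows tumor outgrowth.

Change the inoculum before the schedule, and use less stroma. Fresh marrow stromal cells can suppress clearly at 0.1 per tumor cell, weakly at 1, and undetectably at your ratio of 2. Extra imaging cannot recover an effect that the dose has removed. Poor recovery is no reason to add cells either, because they seem to act early and can dwindle within days in tumors that end up smaller.

1. Hold the carcinoma dose at 10⁶ and name 10⁵ stromal cells versus none as the primary comparison. Cutting the carcinoma dose would raise the ratio further. CD45 depletion of flushed marrow is enough preparation.

2. Run ratios of 0, 0.1, 1, and 2 in about twelve mice each. Consider 0.03 too, since the optimum may lie lower. Keep imaging, but also weigh tumors at about two weeks, then repeat the best ratio independently.

3. Test specificity by substituting equal numbers of CD45-positive cells or tumor-derived fibroblasts, which should not suppress at 0.1.

4. Once a dose works, sort the stroma. Look for activity in CD31-negative cells, particularly those lacking CD105, with CD31-positive cells for comparison.

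5. Count Ly6G-positive cells in the tumors, as they tend to rise with suppression. The effect appears to need them, though it can persist without T cells. Give depleting or isotype antibody to mice both with and without stroma, because depletion alone can shrink tumors.

The low dose can work in the mammary site, but the dose curve rests on narrow melanoma evidence, and laboratories report mixed outcomes. Your titration is the check for this line. It will not distinguish ratio from absolute stromal number or tell you about established tumors. If nothing suppresses, limit that conclusion to the doses you used.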